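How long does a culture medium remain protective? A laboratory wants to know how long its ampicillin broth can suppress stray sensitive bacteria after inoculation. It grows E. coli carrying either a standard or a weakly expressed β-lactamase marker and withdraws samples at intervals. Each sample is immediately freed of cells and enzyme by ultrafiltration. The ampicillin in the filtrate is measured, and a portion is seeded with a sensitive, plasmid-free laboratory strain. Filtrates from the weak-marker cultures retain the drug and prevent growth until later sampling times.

The straightforward reading is that slower drug destruction keeps the medium inhibitory for longer, and here it is sound.

Caution is needed when the outcome is plasmid retention in an induced culture. Carriers then compete with cells that have lost the plasmid, and a weaker marker may help them simply by costing less to make. Both constructs must be grown without antibiotic before selection can be credited. In the present assay, however, the carriers have been removed, and the test organism makes no marker. Its growth cannot reflect a difference in marker burden, so the analysis proceeds in the ordinary way.

1. Determine the indicator strain's minimum inhibitory concentration in the same medium, at the inoculum used for the filtrates. Include the routine growth and sterility controls.

2. Plot measured ampicillin concentration against sampling time for each independent culture. Record the starting dose and cell density, since both affect how long the drug lasts.

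3. Find the last sample above the inhibitory concentration and the first below it. Protection ends between these times. Use the measurements themselves, because enzyme accumulates during growth and a single half-life may predict the crossing poorly.

4. Confirm that the indicator begins to grow in filtrates from about the same interval. If the interval is too wide to be useful, sample more closely around it.

5. Subtract the duration for the standard marker from that for the weak marker. Report the difference with its variation among cultures and the sampling resolution.

The laboratory can conclude that the weak marker extends protection against sensitive bacteria by preserving ampicillin. The duration applies to organisms about as susceptible as the indicator, under the conditions tested. Whether the production strain keeps its plasmid better, or makes more protein, is a separate question that this assay does not address.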